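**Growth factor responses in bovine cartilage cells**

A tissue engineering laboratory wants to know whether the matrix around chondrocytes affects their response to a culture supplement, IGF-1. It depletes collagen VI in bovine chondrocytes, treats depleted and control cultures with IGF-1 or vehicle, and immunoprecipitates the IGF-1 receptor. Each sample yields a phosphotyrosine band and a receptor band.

Dividing one band by the other counts every receptor, although IGF-1 reaches only those on the surface. Matrix loss can redistribute receptors while their total stays constant, masking altered activation.

Biotinylate intact, unstimulated sister cultures with an impermeant reagent, capture with streptavidin, and measure receptor against a stable surface loading control. Within each experiment, express this value and vehicle-subtracted phospho/total relative to control cells. Divide the phosphorylation ratio by the surface value, multiplying by relative total receptor if that changed. Present overall phosphorylation, surface abundance and the resulting per-surface index together.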